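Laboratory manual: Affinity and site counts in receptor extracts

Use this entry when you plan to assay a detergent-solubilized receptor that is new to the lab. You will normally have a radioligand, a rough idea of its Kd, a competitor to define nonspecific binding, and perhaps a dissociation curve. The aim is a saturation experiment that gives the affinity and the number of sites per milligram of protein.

1. Follow specific binding for 21 hours before fixing an incubation time. Use radioligand near Kd at the assay temperature, sampling at 20 minutes and 1, 3, 9, 15, and 21 hours. Binding in a detergent extract can crest early and then sink, and a short series would mistake that crest for completion.
2. Do this even if dissociation is a clean single exponential. Such a curve does not exclude an overshoot, and waiting five half-lives guarantees settling only for simple one-step binding.
3. Let the shape decide the time.
   - If binding climbs and stays level, take the first stable time, as further waiting gains nothing.
   - If it crests and then levels out, use the later plateau, as the crest overstates final binding.
   - If it is still climbing, it has not settled, so continue longer.
   - If it never stops falling, inactivation is the suspect, so repeat cooler.
4. Run the saturation experiment at the selected time. If the series is impractical, keep your customary incubation and report affinity and capacity as apparent values at that time.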